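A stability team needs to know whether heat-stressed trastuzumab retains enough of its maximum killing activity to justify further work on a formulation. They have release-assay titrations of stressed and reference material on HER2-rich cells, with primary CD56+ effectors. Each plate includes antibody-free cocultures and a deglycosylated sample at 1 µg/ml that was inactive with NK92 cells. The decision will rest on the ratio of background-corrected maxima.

Take background from the antibody-free cocultures. Each plateau contains natural killing, B, plus antibody-driven killing, S for stressed or R for reference. Subtracting B within each donor gives the desired ratio, S/R.

Deglycosylated wells contain B + D, because primary cells are sensitive enough to respond to an antibody weakened roughly 200-fold. At 1 µg/ml, D can approach 0.4R. Subtracting those wells gives (S − D)/(R − D), inflating any fractional loss by R/(R − D), up to about 1.7-fold.

Titrate that sample with your own effectors, and call it silent only where it matches B.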